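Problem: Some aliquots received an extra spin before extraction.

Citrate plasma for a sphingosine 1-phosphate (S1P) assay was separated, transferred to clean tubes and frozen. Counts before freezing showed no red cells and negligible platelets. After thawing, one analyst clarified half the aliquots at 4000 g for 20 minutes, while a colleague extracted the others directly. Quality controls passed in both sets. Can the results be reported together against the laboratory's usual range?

Yes. Spin intensity matters when cells that store S1P are in the tube. With citrate whole blood, 10 minutes at 1000–2000 g can remove the large platelet contribution, whereas 20 minutes at 2000 g or above can add a little S1P, possibly from compressed erythrocytes. The moderate spin is expected to read lower only after counts confirm platelet removal, which varies between laboratories for unexplained reasons. Reports of this pattern are mixed, so test it on split blood if you ever change the initial separation.

Here, the extra spin was applied to plasma already shown to be free of red cells and almost free of platelets. There were no erythrocytes to compress and no meaningful platelet contribution to remove.

Proceed with routine reporting:

1. Quantify both sets against their calibrators.
2. Handle citrate dilution in the same way as for the established range.
3. Combine the results and compare them with that range, without a centrifugation multiplier.
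4. Note the clarification step in the batch record.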